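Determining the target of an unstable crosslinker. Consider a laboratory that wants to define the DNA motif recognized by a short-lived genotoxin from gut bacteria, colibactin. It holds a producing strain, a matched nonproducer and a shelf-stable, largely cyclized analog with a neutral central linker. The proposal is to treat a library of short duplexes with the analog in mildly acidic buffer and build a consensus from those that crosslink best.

Such a consensus need not be colibactin's. On short duplexes, the natural product at pH 7.4 crosslinks AT-rich sites and nearly abandons those with two central GC pairs. The analog at pH 5 crosslinks these rejected sites robustly.

In the natural crosslink, a protonated nitrogen lies near the central adenines. It seems likely to favor AT pairs and clash with guanine, making its removal the chief suspect. An outright preference for GC needs something more, perhaps the remaining scaffold, cyclization or the acidic, cell-free conditions.

Before treating the library, prepare one AT-rich duplex and one with both central pairs replaced by GC. Expose each to the producer, nonproducer, analog and vehicle at subsaturating doses, running the analog in both its buffer and the bacterial medium. From a denaturing gel, calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity), and rank the sites within each agent. Agreement justifies testing central, reacting and flanking substitutions and mapping the reacting bases. Short of a match throughout, build the consensus from the producing strain.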